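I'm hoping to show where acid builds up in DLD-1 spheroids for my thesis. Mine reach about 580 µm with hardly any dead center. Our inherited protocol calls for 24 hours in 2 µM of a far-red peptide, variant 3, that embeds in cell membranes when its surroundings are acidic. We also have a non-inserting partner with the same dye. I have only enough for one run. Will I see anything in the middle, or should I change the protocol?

The usual first move would be to raise the dose or cut the spheroids open, on the assumption that a sticky peptide cannot label the middle. Keep your protocol. Cutting would disturb the acid gradient, and your reagent, pHLIP, should make the middle the brightest region by a wide margin. Whatever inserts there seems to stay, so the signal grows through the day despite limited access.

Label intact spheroids as written, giving parallel wells the partner peptide. Rinse, fix with 4% paraformaldehyde, and take 5 µm cryosections at the widest point. Remove background and chart both signals in 20 µm steps inward.

You should pass through a moderately lit 50 µm border shared with the control, a darker band at around 50-100 µm, and then an intense core. Attribute the border to adsorption, and mark as acidic the inner rise that the control lacks.

Only one colorectal line underpins this expectation, so check that control carefully. Should the middle stay faint, use your next batch to vary labeling time and spheroid size.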